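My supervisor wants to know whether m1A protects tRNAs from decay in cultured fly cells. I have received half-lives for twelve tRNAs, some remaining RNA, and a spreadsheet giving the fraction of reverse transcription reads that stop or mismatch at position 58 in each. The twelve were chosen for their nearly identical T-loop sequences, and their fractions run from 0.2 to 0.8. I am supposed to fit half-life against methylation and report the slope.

Ordinarily I'd put those fractions on the x-axis, but they mix methylation with how readily each site is detected. Near-identical loops don't ensure that the enzyme copies m1A correctly equally often. All twelve could be equally methylated, and my slope could simply reflect reverse transcription.

I'll hold off on the fit, and on rank correlation too, since even the order is unknown. Short oligo standards might not transfer either. Instead, I'll isolate each tRNA's site-containing fragment from the remaining RNA, quantify m1A by nucleoside LC-MS against an isotope-labelled standard, and fit against those occupancies.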